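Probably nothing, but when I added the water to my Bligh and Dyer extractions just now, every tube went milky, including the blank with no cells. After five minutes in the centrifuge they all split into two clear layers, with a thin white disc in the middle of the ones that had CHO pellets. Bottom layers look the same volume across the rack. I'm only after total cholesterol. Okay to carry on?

Yes, carry on. That is exactly how a Bligh and Dyer should look. Adding water pushes the single phase into two, and the milkiness is just fine solvent droplets, which is why the blank did it too. The white disc is precipitated cell protein, so it belongs only in the tubes that had pellets. Your cholesterol, both free and esterified, is in the bottom chloroform layer.

Collect that layer with a glass Pasteur pipette or syringe, sliding down the wall past the disc. Gently expelling a bubble or two on the way down keeps the upper phase out of the tip, and rinsing the pipette with chloroform beforehand reduces dripping. Take the same measured volume from each tube, around 80% of the layer, and correct for that fraction later. If you pick up some disc or upper phase, put it back and spin again. One extraction is normally enough for comparing samples, but for absolute amounts, extract the remainder with fresh chloroform and pool the two.

Dry the extracts in glass under nitrogen, at room temperature or up to about 37 °C, taking the blank through with them. If you are stopping for the day, cap them under nitrogen and store at -20 °C or colder.

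For an enzymatic assay, make sure all the chloroform has gone, then dissolve the film in a little isopropanol before diluting into assay buffer containing detergent, or follow your kit's directions for extracts. Vortex well even if you cannot see a film, as this is an easy place to lose cholesterol, and give the standards the same final solvent concentration. Include the cholesterol esterase so that you measure the total, or saponify first if you are using GC.

If you have no cell count or protein value to normalise to, keep the discs. You can air dry them, dissolve them in warm 0.1 M NaOH with 1% SDS and run a BCA assay.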